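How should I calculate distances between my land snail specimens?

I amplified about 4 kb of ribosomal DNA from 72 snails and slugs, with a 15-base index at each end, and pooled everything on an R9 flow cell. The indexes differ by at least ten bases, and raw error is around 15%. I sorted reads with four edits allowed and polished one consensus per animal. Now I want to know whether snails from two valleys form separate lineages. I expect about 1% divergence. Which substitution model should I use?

Best answer: Most people would align those consensuses and run model selection, but rebuild the sequences first. Allowing four edits can lift consensus error from roughly 0.2% to 2%, which exceeds the divergence you want to measure.

Ten bases of separation protects less than it seems to. Noisy tags can carry many errors, indels bring tags closer, and the search can match flanking DNA. Slug reads then land among snail reads, and polishing may not outvote them.

Sort again, requiring both indexes within two edits, with primer tolerance set separately. After quality and length filtering, you need at least 30 reads per animal and preferably 100 or more. Try three edits for animals below 30, and resequence any still short. Cluster each animal's reads to check for mixed taxa before polishing.

The size of the penalty rests on limited evidence, so compare a few consensuses with independent references. Wherever a well-covered animal's old and new sequences disagree, distrust the old one. Then choose your model and calculate distances.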